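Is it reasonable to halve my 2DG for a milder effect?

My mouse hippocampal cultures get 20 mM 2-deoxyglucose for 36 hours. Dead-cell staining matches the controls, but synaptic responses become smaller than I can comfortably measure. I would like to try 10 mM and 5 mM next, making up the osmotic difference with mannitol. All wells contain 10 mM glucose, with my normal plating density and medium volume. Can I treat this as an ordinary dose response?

Yes, you can. Less 2DG can turn out more lethal when people cut the glucose along with it, assuming that a preserved ratio preserves safety. Neurons may then have too little glucose to cope with the competitor. Your glucose stays at 10 mM throughout, so removing 2DG simply eases competition for an unchanged supply. Expect weaker inhibition, with survival remaining near control levels. Run 0, 5, 10 and 20 mM with your routine staining, and choose the dose that gives a clear effect while leaving responses large enough to measure.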